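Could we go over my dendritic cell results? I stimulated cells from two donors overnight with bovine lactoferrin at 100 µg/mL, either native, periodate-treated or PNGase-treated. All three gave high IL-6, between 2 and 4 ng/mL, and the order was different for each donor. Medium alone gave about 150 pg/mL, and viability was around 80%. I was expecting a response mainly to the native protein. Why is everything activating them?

My best bet is endotoxin in the starting lactoferrin. It binds LPS tightly, neither treatment reliably removes it, and at 100 µg/mL even slight contamination activates dendritic cells. The changing order between two donors is probably ordinary variation.

1. Measure endotoxin in all three preparations and their buffers by LAL or recombinant factor C assay. Include spike recovery, because lactoferrin can mask LPS. Aim below about 0.05 EU/mL in the culture.
2. Repeat at 1, 10 and 100 µg/mL, with and without 10 µg/mL polymyxin B, alongside an LPS control. A drop supports endotoxin, but no drop doesn't exclude it. Activity surviving proteinase K digestion also points to a contaminant.
3. Include processed buffer and enzyme-only blanks to catch the next likeliest cause, contamination during handling. Spin and filter the proteins too, since aggregates can contribute.

If it's endotoxin, buy a certified low-endotoxin lot and remake all three with pyrogen-free materials. Triton X-114 extraction is a fallback, but residual detergent harms cells.

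If clean preparations still activate equally across four or more donors, the response is probably glycan-independent, provided a ConA blot confirms that both treatments worked. Clean native lactoferrin may also turn out to induce very little IL-6.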